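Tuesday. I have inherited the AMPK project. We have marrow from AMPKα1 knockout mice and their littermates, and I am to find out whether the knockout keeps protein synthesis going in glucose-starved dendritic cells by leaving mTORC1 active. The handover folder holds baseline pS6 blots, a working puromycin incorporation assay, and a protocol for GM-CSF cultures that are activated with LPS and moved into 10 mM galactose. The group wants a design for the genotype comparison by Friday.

I can only see a rescue if mTORC1 turns off in the wild type, and I don't expect that in galactose. Nitric oxide production stops there, which frees respiration to cover the energy demand. AMPK would be idle already, so deleting it could appear to do nothing. I need less glucose with no sugar in its place.

I'll start by finding the dose in littermate cells. They get 8 hours of LPS in normal medium, because they need glycolysis to begin activating. Then I'll wash them into 10, 5, 2, 0.5 or 0 mM glucose, using dialysed serum, and harvest roughly 20 hours afterwards.

I'll probe pACC, pS6K, pS6 and HIF1α together, with 20 nM rapamycin marking the floor for mTORC1. I want a dose that raises pACC and lowers pS6K while leaving the cells alive. HIF1α can't pick that dose for me, since it also vanishes in galactose while mTORC1 is running. For its activity I'll measure Phd3 mRNA, as its own transcript doesn't reflect the protein.

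Galactose can stay at 10 mM as my comparison for restricted glycolysis without energy stress. I'll verify the restriction by subtracting acidification after 2-deoxyglucose from basal acidification. I'll verify the compensation by subtracting oxygen consumption after oligomycin from basal consumption. Wells given both sugars should behave like glucose wells unless galactose has effects of its own.

Only then will I compare genotypes, measuring pS6K, puromycin incorporation and viability at 10 mM and at my chosen dose. Rapamycin should reduce any rescue that runs through mTORC1.

My expectations rest on qualitative blots from about a day after activation, so I won't shorten the treatment without checking pACC and pS6K again.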